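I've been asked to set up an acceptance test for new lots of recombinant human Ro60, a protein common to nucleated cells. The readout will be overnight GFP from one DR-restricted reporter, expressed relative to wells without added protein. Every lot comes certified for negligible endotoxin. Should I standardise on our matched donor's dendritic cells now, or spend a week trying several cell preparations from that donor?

Endotoxin varying between lots is the obvious worry, but the certificates cover that. What bothers me is that part of my assay manufactures the thing being assayed. With a built-in source, the blank reads high and the sample adds little. I remember that reconstituted translation mixtures keep a kinase's activity even when that enzyme is omitted, because other ingredients carry traces of it.

My hidden carrier would be the dendritic cell, which may load its own Ro60 onto HLA-DR. A perfectly specific reporter could then glow in the blank, and I'd reject good lots for a poor fold increase. I can't tell in advance whether this epitope behaves that way.

I'll take the week. Against 50,000 reporters, I'll compare 50,000 dendritic cells, 50,000 monocytes and 300,000 blood mononuclear cells, with and without a trusted lot. Both conditions get HLA blockade or isotype at 10 µg/mL. If blocking pulls down a high unloaded signal, I'll suspect endogenous presentation, and build the test on whichever presenter combines a low blank with a clear, blockable response to added protein.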